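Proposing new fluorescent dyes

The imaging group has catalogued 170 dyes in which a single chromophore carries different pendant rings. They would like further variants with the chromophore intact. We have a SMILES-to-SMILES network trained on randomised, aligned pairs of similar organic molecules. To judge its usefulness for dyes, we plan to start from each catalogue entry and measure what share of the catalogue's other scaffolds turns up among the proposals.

Most people would paste in canonical SMILES and, if the results disappointed, try random starting atoms. Both approaches often put a pendant ring at the front. A network trained on aligned pairs seems to treat the front as the part to keep, leaving the chromophore open to revision. The main remedy is to put the chromophore there instead.

1. **Describe the chromophore with a substructure query.** This identifies the atoms that must lead in every dye.
2. **Produce alternative atom orders.** Call RDKit's RenumberAtoms with repeated random permutations and export with canonical=False, since canonical output would undo the shuffle.
3. **Retain one chromophore-first string per dye.** Look up the shuffled molecule's matched atoms in _smilesAtomOutputOrder. A correct first atom does not guarantee that the rest follow. When branching prevents an unbroken run, choose the order that gets through the chromophore fastest.
4. **Start the output with those opening tokens, where you have decoder access.** No retraining is needed, though the gain is smaller than that from reordering. The prefix must contain no pendant group and leave the desired attachment sites available. Omit it if modified chromophores are welcome.
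5. **Sample multinomially, initially at temperature 1.2.** Abandon irreparably invalid partial strings. Allow thousands of proposals per dye, because short runs recover fewer scaffolds.
6. **Measure recovery using Bemis–Murcko scaffolds.** Set aside the starting dye's scaffold and find the fraction of the remaining distinct catalogue scaffolds that were generated. Average over dyes, and show the pooled figure on its own line.
7. **Test a few dyes before committing.** The evidence is slight and comes from ligands, so transfer to dyes is uncertain. Run canonical, randomly rooted, chromophore-first and forced-prefix versions through beam search and sampling at the planned budget. Both chromophore retention and recall should increase.

If the network is ever replaced by one trained solely on canonical strings, return to canonical inputs.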